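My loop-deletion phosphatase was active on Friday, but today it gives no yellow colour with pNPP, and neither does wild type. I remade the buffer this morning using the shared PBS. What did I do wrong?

The PBS is almost certainly the culprit. It contains about 10 mM phosphate, which competitively inhibits many phosphatases, and wild type failing too points to the assay. Your proteins are probably fine.

1. Remake Friday's buffer without phosphate. Typical choices are 50 mM Tris or HEPES at pH 7.5 with 100 mM NaCl, Tris near pH 9 for an alkaline phosphatase, or acetate near pH 5 for an acid one. Make fresh enzyme dilutions too.
2. Check for a missing additive. Metal-dependent enzymes usually need about 1 to 5 mM magnesium or manganese, while cysteine-based ones need fresh DTT at about 1 mM.
3. Check the pH and any stop step. Nitrophenol is nearly colourless in acid, so add NaOH to a failed well and see whether it turns yellow.

The quickest test is wild type in phosphate-free buffer, in today's buffer, and in phosphate-free buffer spiked with 10 mM phosphate, alongside a blank without enzyme. Colour in only the first confirms it.

If all stay clear, try fresh pNPP and a new enzyme aliquot, with commercial alkaline phosphatase in its own buffer to check the substrate. If your stocks themselves went into PBS, a desalting column should rescue them.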